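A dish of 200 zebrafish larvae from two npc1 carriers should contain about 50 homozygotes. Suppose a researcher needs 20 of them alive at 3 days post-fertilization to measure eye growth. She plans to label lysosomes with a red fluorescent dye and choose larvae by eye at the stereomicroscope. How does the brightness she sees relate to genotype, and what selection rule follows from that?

A sort made straight after staining would mix siblings into the mutant group, or wrongly suggest that the dye cannot distinguish them. Freshly stained mutants at this age are only slightly brighter.

To see why that matters, let m be the fraction of mutants called bright and s the fraction of siblings called bright. There are three siblings per mutant, so:

Mutant share of selected larvae = m / (m + 3s).

When brightness overlaps heavily, s is close to m and the share stays near one quarter. A nearly pure group requires conditions in which siblings hardly ever look bright.

Now write the signal as the amount of dye loaded multiplied by the fraction remaining after time t in clean water. Waiting lowers the signal, and the aim is to score when siblings have dimmed but mutants have not. In the olfactory placodes, this happens at 2 hours: mutants remain strongly stained, siblings do not, and nearly all selected larvae are mutants. That interval is established for hg37 homozygotes and is the first thing to try with another allele.

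Which factor produces the difference is unsettled. Mutants may retain dye longer in an enlarged lysosomal compartment, or load more and lose it at the same rate, staying visible after siblings fade. Either route makes s small relative to m. High purity does not reveal m itself, so dim larvae are not confirmed non-mutants.

The procedure follows:

1. Rear at 28.5°C and rinse twice in egg water on day 3.
2. Load with LysoTracker Red DND-99, 1:1000 in egg water, for 1 hour in darkness.
3. Rinse three times and allow 2 hours in dye-free egg water.
4. Anesthetize with 0.16 mg/ml tricaine and position in 3% methylcellulose.
5. Under fluorescence, take 20 larvae with strongly red olfactory placodes for the eye measurements.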